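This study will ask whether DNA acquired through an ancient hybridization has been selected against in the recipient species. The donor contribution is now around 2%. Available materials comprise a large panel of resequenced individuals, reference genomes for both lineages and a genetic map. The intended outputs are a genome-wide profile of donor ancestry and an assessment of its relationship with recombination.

Agreement among callers will determine which scales we interpret. We will generate evenly gridded profiles using several callers and posterior cutoffs, apply maximal overlap Haar wavelets, and calculate between-profile correlations per scale. Tract length would promise too much resolution, as profiles may converge only above several megabases, a boundary we must measure ourselves. We will then correlate each profile's coefficients with those of recombination. Consistently positive values at concordant scales will support purging. Negative fine-scale values will be flagged as possible artifacts, because low recombination makes tracts easier to detect.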